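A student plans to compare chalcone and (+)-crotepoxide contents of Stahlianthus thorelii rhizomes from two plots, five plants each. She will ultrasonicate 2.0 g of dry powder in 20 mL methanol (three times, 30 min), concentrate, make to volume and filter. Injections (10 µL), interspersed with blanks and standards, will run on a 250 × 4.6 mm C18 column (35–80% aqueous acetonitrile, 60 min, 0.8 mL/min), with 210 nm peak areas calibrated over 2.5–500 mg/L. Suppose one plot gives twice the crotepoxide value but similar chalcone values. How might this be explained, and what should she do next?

I start with what 210 nm detects, which is almost any unsaturated compound. Could something else be supplying the extra area? Methanol elutes near the void, and the blanks would reveal gradient peaks or carryover, so I can dismiss the solvent.

A co-eluting plant constituent would escape those blanks and could give a peak even without crotepoxide. To create this difference, though, it would have to supply at least half of the larger peak, match the standard's retention through a shallow 60-minute gradient, and occur mainly in one plot. Crotepoxide's benzoate group absorbs well, so trace interference would not suffice. That seems unlikely for a well-shaped peak within the calibration range. Similar chalcone values also argue against a gross extraction or dilution error.

My reading is that one plot really contains about twice as much crotepoxide. The compounds arise through different biosynthetic branches, so genotype, rhizome age, soil or stress could change one alone. She should confirm representative extracts against the standard's UV spectrum or a second wavelength near 230 nm, then sample more plots at matched maturity. Growing both stocks together would separate inherited differences from site effects.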